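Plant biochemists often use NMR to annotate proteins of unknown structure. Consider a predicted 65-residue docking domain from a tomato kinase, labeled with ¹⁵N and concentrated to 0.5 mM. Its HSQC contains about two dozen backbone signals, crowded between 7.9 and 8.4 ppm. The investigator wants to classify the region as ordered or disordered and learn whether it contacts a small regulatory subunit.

Classification must wait, because aggregation can hide a fold. Large particles tumble slowly, so their rigid cores disappear from the spectrum while mobile segments persist. Repeat the measurement near 20 μM with many more scans, adding the detergent CHAPS gradually to roughly 10 mM. If numerous dispersed signals emerge, the domain is probably folded. These conditions are only lightly tested, so verify particle size by light scattering. CHAPS may also hinder binding. Therefore, mix a slight excess of unlabeled domain with ¹⁵N-labeled subunit in detergent-free buffer, and look for weakened or shifted peaks.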